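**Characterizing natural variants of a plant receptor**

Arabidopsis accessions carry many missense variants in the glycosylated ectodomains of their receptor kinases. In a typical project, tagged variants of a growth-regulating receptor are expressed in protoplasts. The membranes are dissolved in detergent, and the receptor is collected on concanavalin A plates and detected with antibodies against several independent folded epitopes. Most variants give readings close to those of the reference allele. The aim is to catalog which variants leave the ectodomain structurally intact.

The length of that catalog may depend on how the receptor meets the antibodies. Dissolved, lectin-bound protein can look normal even when the same variant loses binding across the panel in cellular membranes. A plate result alone therefore cannot justify an entry of "intact."

1. Stain fixed, permeabilized protoplasts with the same panel and analyze them by flow cytometry. Include the apparently normal variants, because rechecking only the failures cannot uncover missed defects.
2. Keep both assays in their linear ranges, aiming for a reference flow signal above five times background.
3. Compute 100 × (variant − mock)/(reference − mock), leaving out variants with tag levels below about 40% of the reference.
4. Apply one rule to both datasets: suspect global misfolding when every conformational antibody reads below 50%.
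5. Record whether each variant passes both assays, fails both, or differs between them. Follow up replicated differences by measuring delivery to the plasma membrane.

Large discrepancies can be confined to one region, and how often they occur in plant receptors is uncertain. Compare the assays domain by domain, without treating either as the true answer.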